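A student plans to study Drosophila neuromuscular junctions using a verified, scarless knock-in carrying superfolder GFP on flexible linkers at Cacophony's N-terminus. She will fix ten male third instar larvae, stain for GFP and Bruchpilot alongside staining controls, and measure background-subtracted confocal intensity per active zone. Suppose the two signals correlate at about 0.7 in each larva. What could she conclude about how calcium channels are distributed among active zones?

Because cacophony is X-linked, these males carry the tag on every copy of the channel, expressed from its own locus. GFP intensity should therefore track channel abundance without overexpression or an unseen untagged pool. Could the tag disturb gating or trafficking? Cacophony is essential for evoked release, and its loss is lethal in embryos, so reaching the third instar means tagged channels get to synapses and work. A subtle gating change remains possible, but she is measuring where the protein sits. To mislead her, the tag would have to redistribute channels among active zones according to their Bruchpilot content, which is unlikely for a flexibly linked GFP.

She can conclude that calcium channels are distributed unevenly, with active zones richer in Bruchpilot tending to hold more Cacophony. A correlation of 0.7 means that a linear relationship accounts for about half the variance in channel signal, with the rest reflecting other biological variation and measurement noise. Finding it in all ten larvae makes this a reproducible association between scaffold content and channel abundance.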